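Whenever several things are recorded as one, we get too few things, each with too much in it.

Think of spotters surveying fish. Nearby, they may log a loose patch of schools as several sightings, and far away as one. Sightings then dwindle with distance even if no additional fish are overlooked. Correct for the apparently missing schools, and you overestimate the stock.

Or think of Candida yeast without the enzyme that cuts daughter cells free. In rich broth they remain clustered, and each cluster yields one colony, so cells seem to be missing. On a nutrient-poor agar they separate, for unknown reasons. In both examples, a change in grouping passes for a change in amount.

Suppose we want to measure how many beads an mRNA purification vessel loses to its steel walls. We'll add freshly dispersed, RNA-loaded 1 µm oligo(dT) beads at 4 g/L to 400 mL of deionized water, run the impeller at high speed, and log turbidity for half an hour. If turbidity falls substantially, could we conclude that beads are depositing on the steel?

We would be inferring an amount from a signal that also depends on how that amount is parcelled out. Merge the parcels, and material seems to vanish. Our beads are the schools or cells, and the objects scattering light are the sightings or colonies. Agglomeration lowers turbidity with every bead still suspended, so we might repolish a blameless vessel.

The fish surveyor can repair matters by adding up biomass. Our turbidity trace contains no such total, so, like the microbiologist, we must change the medium. And here you need a fact that salt screening won't give you. In water at this concentration, loaded beads grow to about 6 µm, mostly within five minutes, despite the impeller. In Tris with 0.5 M LiCl and 1% SDS they stay near 1.1 µm, probably because SDS counters linking by RNA.

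Run the test in that binding buffer, after a minute's probe sonication at about 50 kW/m³. Size samples every five minutes, and read falling turbidity as bead loss only while size holds steady.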